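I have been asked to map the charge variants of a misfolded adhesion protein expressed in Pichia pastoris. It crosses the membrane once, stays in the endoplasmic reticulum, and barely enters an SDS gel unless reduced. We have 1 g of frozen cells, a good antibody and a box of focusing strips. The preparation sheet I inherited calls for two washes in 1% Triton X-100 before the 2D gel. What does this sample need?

I should drop the Triton washes and dissolve the membranes directly in complete reducing buffer. This looks like a disulfide-linked aggregate sitting in a membrane. Triton can enlarge such aggregates, probably by exposing transmembrane segments that stick together, until focusing buffer no longer dissolves them. I could discard most of my protein with the last pellet.

I will lyse without detergent, preclear at 800 × g for 5 minutes, and collect membranes at 16,000 × g for 45 minutes at 4°C. The drained pellet gets 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, I will repeat the long spin at 20°C and add ampholytes to 0.5% to the supernatant.

The evidence for this effect is narrow, so I need to check my own protein. I will boil the residue in 4% SDS with DTT and immunoblot equal proportions of both fractions. Supernatant signal divided by total signal gives my recovery.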